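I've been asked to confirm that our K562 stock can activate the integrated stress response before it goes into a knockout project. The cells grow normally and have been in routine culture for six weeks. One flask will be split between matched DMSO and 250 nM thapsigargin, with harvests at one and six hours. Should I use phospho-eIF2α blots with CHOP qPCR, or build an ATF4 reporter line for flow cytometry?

Solvent effects are the obvious objection, and the matched DMSO answers it. What makes me pause is that I'd be trusting markers whose strength depends on how long the challenge has lasted. Under a persistent burden, responses can die down, probably through feedback. In a stable knockout with mild stress, that can leave phospho-eIF2α and CHOP looking normal while ATF4 translation is still raised.

But that takes a weak stress and time to adjust to it. These six weeks were ordinary culture. The stress begins when I add the drug, it is strong, and I harvest within hours. Blots and target transcripts are well suited to those conditions, and a reporter would cost weeks without changing the answer.

I'll blot phospho-eIF2α against total eIF2α at one hour, measure CHOP mRNA at six, and compare each with its DMSO sample.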